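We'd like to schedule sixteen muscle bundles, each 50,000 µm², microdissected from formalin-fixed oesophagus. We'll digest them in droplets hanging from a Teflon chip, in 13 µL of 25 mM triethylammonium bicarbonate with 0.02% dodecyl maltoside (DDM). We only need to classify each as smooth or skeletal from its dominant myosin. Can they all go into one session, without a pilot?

Your recipe brings an anti-adsorption additive into a format that probably adsorbs very little, and in such cases an additive may cost more than it saves. In hanging droplets, DDM can shorten protein lists compared with plain buffer, for reasons still unknown. Labs disagree about this, so anyone seeking maximum depth should check with a detergent-free condition.

To mislead you, though, that loss would have to reach the proteins on which your decision rests. Myosin heavy chains are among the most abundant proteins in muscle, and the smooth and skeletal forms yield many distinguishing peptides. A somewhat shorter list won't turn one into the other.

Book the single session, prepare all sixteen with the 0.02% DDM as planned, and classify them by their isoform-specific myosin peptides.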